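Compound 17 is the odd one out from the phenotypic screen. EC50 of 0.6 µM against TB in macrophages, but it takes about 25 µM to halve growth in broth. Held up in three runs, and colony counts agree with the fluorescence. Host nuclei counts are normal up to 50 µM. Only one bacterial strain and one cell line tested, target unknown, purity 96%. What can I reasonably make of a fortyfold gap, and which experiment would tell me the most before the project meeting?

You have a credible hit that works much better inside cells, but the gap alone doesn't show that it's host directed. The colony counts argue against a reporter artifact, and the nuclei counts against simple cell loss.

I'd consider three explanations, in this order:

1. The target matters more under intracellular conditions. Cholesterol utilization inhibitors often behave this way, and acidic pH can expose other vulnerabilities.
2. Macrophages concentrate or activate the compound. Lysosomal trapping could account for fortyfold, especially if 17 is a lipophilic base.
3. It acts on a host pathway, or a virulence system such as ESX-1, with the broth activity being a separate effect.

Before the meeting, I'd run a cell-free dose response in your usual broth, defined medium with cholesterol, the same base with glucose, and broth at about pH 5.7. Use threefold dilutions from 50 µM to about 0.01 µM, with rifampicin as a control. Match albumin and detergent where possible, since binding alone can shift potency, and normalize to each medium's DMSO wells. Allow one to two weeks, as growth on cholesterol is slow. If 17 resembles a sulfonamide antifolate and your strain has defective MetH, as CDC1551 does, add broth with 1 µM vitamin B12, since host B12 appears to sensitize such strains to sulfonamides.

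If the EC50 approaches 1 µM in any medium, the macrophage is dispensable and you have a convenient assay for target work. If nothing shifts, measure parent compound and metabolites in cells by LC-MS. Pretreating macrophages and washing before infection can hint at a host effect, although retained compound confounds it.

If the meeting is only days away, do the LC-MS uptake measurement first, using uninfected cells. Request a repurified batch now too, since a potent impurity could hide in that 4%. A second strain and primary macrophages can follow.

For the slide, I'd say: "Reproducible intracellular activity, about fortyfold more potent than in broth, with no host cell loss at 80 times the EC50. One strain and cell line tested, mechanism unknown."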